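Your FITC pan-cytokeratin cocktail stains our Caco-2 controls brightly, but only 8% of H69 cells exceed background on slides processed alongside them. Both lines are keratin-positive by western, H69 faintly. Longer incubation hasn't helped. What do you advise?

The likeliest explanation is that H69 has too little keratin for direct FITC conjugates to show clearly, however many isoforms they cover. Your bright Caco-2 cells confirm only that the cocktail detects abundant keratin, and the faint western fits a small cell lung cancer line. Longer incubation won't help once the available sites are occupied. I'd work through these in order:

1. Switch to indirect staining, so several fluorescent secondaries bind each primary. Try unconjugated mouse IgG1 clones CK3-6H5, AE1 and AE3, starting at 5 µg/mL for 30 minutes. Wash three times, then add cross-adsorbed anti-mouse IgG1 for 20 minutes, using Alexa Fluor 488 at 10 µg/mL, or Alexa Fluor 647 at about 1:500 to avoid green autofluorescence. An anti-mouse secondary over the existing cocktail is a quick test on pure lines if its antibodies are mouse.
2. Check how you score the cells. Small cell carcinoma often concentrates keratin in a tiny dot beside the nucleus, which whole-cell mean intensity can miss. Take a short z-stack at 40x or 60x, set the exposure for H69 and score peak intensity against a matched H69 negative control.
3. Check keratin coverage. H69 mainly expresses simple epithelial keratins, particularly 8 and 18, so compare the datasheet's specificities with those of your western antibody. If coverage is weak, add a K8/K18 antibody or CAM5.2, checking that your secondary recognises its subclass.
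4. Improve the preparation. H69 grows as floating aggregates that can contain many dead cells and stain unevenly. Disperse a healthy culture gently, check viability, fix in 4% formaldehyde for 10 minutes and permeabilise with 0.1 to 0.2% Triton X-100 for 10 minutes. Cold methanol is a good alternative.

For the next run, compare the current cocktail with indirect pan-keratin and indirect K8/K18 stains, including Caco-2 and secondary-only controls. Rescue by both suggests a sensitivity limit, while rescue only by K8/K18 suggests coverage.

If staining stays weak, try tyramide amplification, although some cells may remain undetectable. If your goal is detecting these cells in blood, pair the IgG1-specific secondary with an IgG2a CD45 clone such as 5B1. An IgG1 clone such as HI30, or a general anti-mouse secondary, would make leukocytes look keratin-positive. Add EpCAM or CD56 (also non-IgG1) with CD45 exclusion, since NK cells also carry CD56, and measure recovery with H69, as Caco-2 would hide undercounting.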